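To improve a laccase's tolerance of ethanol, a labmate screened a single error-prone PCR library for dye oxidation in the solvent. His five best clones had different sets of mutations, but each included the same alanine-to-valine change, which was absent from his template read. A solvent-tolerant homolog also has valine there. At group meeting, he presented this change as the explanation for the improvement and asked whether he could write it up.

He first needs to know how common valine was before screening. A trace template variant can take over during library construction and then acquire assorted mutations, making relatives look like independent discoveries. Neither the template read nor the homolog excludes this.

He should sequence about four clones chosen randomly from the same library, selected only for carrying the plasmid. Finding valine there would mark it as probable background and direct attention to the winners' other changes. Its effect remains unknown until he makes the substitution alone in a purified, verified parent and compares the two.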